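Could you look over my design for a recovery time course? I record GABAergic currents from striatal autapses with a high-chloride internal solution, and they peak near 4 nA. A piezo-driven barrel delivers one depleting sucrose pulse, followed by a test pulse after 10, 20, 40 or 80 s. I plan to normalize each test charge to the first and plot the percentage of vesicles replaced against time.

Add a 5 mV hyperpolarizing step 100 ms before every pulse, and divide it by the peak capacitive current to get access resistance. Sucrose can raise that resistance, cutting the driving force for large currents and distorting your curve. It may double within 40 s, but the evidence is limited, so check every interval.

Plot both resistances alongside the curve, and label the axis "relative charge recovery" rather than percentage replaced. Compare curves between groups only where resistance changes and current sizes are similar, since larger currents lose proportionally more.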